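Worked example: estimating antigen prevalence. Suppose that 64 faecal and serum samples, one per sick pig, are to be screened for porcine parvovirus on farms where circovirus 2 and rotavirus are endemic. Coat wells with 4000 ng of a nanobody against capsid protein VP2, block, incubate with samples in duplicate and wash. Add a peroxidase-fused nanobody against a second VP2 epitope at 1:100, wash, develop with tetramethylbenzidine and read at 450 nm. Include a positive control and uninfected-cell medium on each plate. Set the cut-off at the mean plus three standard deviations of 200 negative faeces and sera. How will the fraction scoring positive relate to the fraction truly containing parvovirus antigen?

My first thought is whether circovirus 2 or rotavirus could add positives. Their capsids are unrelated to parvovirus VP2, and a false signal would require both nanobodies to bind the same foreign particle. That seems very unlikely, however common those viruses are.

Could the samples themselves raise the background? The cut-off comes from real negative faeces and sera, so it already allows for ordinary matrix effects, provided the two behave similarly. Three standard deviations gives about 0.1% false positives for normally distributed readings, and perhaps roughly 1–2% with a skewed tail. Among 64 samples, I would expect none or one.

In the other direction, I could miss antigen that is very dilute or covered by the pig's own antibodies. A large bias would require many infected pigs to be sampled in that state, which nothing here establishes. The capsid's repeated epitopes favour capture, and washing before detection prevents the usual high-dose hook effect.

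I therefore expect the positive fraction to track the true antigen-containing fraction reasonably closely, probably a little low because of weak or masked samples, with no appreciable inflation from the other viruses. I would report it as the prevalence of detectable antigen among these sick pigs.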